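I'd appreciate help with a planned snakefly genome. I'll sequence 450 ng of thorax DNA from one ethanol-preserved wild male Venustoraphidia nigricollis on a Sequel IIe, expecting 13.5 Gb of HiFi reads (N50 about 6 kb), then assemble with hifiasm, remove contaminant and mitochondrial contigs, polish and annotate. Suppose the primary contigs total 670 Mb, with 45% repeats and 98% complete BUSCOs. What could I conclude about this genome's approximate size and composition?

My first thought is what the ethanol does besides preserve. Stored specimens often yield shorter DNA, consistent with 6 kb reads, but ethanol doesn't crosslink DNA or appreciably change its sequence. Shorter reads could collapse long repeats. Still, 13.5 Gb over 670 Mb is about 20-fold coverage, and accurate reads separate most diverged repeat copies, so I'd expect losses mainly in satellites and ribosomal arrays.

Choosing thorax brings abundant mitochondria and a few microbes, which the filtering handles. With 98% of BUSCOs complete, it evidently hasn't removed much gene content. Using a wild male could leave duplicate haplotypes and give sex chromosomes only half coverage. Inflating the size by even 10% would take over 60 Mb of duplicates, whereas I'd expect roughly a few percent after hifiasm's purging. The duplicated BUSCO fraction and read depth would show any large excess.

I'd conclude that the haploid genome is roughly 0.67 Gb, with about 45%, or 300 Mb, in repeats and a nearly complete set of conserved genes. I'd report those as assembly-based estimates, with long tandem repeats probably somewhat underrepresented.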